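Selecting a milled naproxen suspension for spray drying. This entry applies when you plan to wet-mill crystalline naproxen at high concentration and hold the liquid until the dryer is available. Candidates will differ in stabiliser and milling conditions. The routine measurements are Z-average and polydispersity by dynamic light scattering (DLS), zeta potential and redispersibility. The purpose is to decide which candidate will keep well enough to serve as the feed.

No candidate is accepted without optical microscopy. Concentrated azelaic acid in hypromellose and chitosan grows micron-sized needles while all the routine measurements remain acceptable, because DLS largely reflects the surrounding nanoparticles. That finding does not tell us how naproxen will behave, so we check each batch directly.

1. Save some unmilled suspension. You will need it to recognise starting crystals that survive the mill.

2. Cool the mill continuously and begin with gentle conditions. For azelaic acid, larger polystyrene beads in place of small zirconia ones keep needles away for ten days at room temperature, at the cost of coarser particles. Treat this as a starting point to test with naproxen.

3. Follow size reduction by DLS, since a light microscope cannot size the nanoparticles well.

4. Redisperse the fresh batch and seal a thin, undiluted film on a slide. Added water can dissolve crystals, and evaporation can produce them.

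5. Search at 200× and 500× and save images. Do this on the day of milling, because azelaic acid batches below about 400 nm usually contain needles by then. Inspect coarse batches as well, as size alone clears nothing.

6. Keep sealed portions for ten days at room temperature and at 40 °C, then repeat steps 4 and 5. Warmth can bring out failures that a fresh sample does not show.

7. Compare with the unmilled sample and day-zero images to distinguish new needles from remnants. Record what you see without assigning a mechanism, which slides cannot establish.

8. Reject any batch with needles longer than 2 µm, however good its readings. Try cooler, gentler milling or more hypromellose, and screen the replacement from the beginning.

9. Repeat the microscopy during any longer hold, because a pass covers only the period examined.

10. Rank the passing batches by DLS drift and redispersibility, which catch aggregation and caking, and send the best to the dryer.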